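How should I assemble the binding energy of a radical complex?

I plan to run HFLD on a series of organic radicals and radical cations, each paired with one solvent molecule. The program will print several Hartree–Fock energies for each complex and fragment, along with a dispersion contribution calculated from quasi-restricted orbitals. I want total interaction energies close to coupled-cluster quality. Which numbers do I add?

A quick sum of the quasi-restricted (QRO) energy and the dispersion can carry avoidable error in its Hartree–Fock term. Dispersion needs a restricted determinant, but the reference energy doesn't.

Default to unrestricted Hartree–Fock (UHF). Calculate E(complex) − E(radical) − E(solvent) from UHF energies, all in the basis of the complex, and add the QRO dispersion. For halobenzene radical cations with water, this beats both QRO and restricted open-shell (ROHF) references on average, even though MP2 prefers ROHF there. For small radicals, the three are about level. An advantage for neutral aromatic radicals isn't established.

Read ⟨S²⟩ for each complex and radical. A deviation above 0.2 is a rough warning to compute both restricted totals too, because strong contamination can make UHF the worst, though evidence is sparse. Even with clean values, test all three on a representative complex against converged CCSD(T).

Stay with UHF if it is accurate enough, switch if a restricted reference is clearly closer, and use full DLPNO-CCSD(T) if all three miss.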